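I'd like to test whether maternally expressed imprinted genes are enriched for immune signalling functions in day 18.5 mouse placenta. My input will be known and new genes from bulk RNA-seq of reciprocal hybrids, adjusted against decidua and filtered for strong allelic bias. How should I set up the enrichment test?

Fix the input first. At this stage, certain genes expressed by the mother's cells near invasive trophoblast keep a strong maternal bias despite bulk correction. Some may be imprinted, but contamination is the more likely explanation. Maternal tissue there includes immune cells, so your enrichment could simply describe the dam. List new maternal autosomal hits as unresolved, and admit them only once fetal transcripts show the bias. For now, test the validated maternal genes against a background of expressed autosomal genes with informative variants.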